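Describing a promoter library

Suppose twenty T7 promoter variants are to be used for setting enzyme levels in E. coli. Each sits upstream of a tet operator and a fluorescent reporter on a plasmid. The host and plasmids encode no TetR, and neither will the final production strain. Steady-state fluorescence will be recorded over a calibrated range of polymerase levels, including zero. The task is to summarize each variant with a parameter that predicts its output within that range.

The usual approach is a Hill activation curve, and its flaw appears when it is extended to repression by competitive binding alone. That extension predicts that enough repressor brings every promoter to background. In E. coli, repressed T7 promoters actually retain output that depends on the operator and grows with drive, the polymerase level divided by the core's activation constant. Predicting their off states requires an added term proportional to drive.

This library, however, never meets a repressor. The operator is present, but there is no TetR to occupy it and no repressed floor to predict. The ordinary curve is sufficient:

G = β + αx^m/(1 + x^m), with x = T/K_A.

Here G is output and T is polymerase level. Fit a shared amplitude α, background β and exponent m, leaving m free, and give each variant its own activation constant K_A. Measurements at subsaturating polymerase are the ones that distinguish variants. If an assembled promoter shows host-driven activity at zero polymerase, add that to its background. Use the Hill fit without a leak term, and rank the variants by K_A.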